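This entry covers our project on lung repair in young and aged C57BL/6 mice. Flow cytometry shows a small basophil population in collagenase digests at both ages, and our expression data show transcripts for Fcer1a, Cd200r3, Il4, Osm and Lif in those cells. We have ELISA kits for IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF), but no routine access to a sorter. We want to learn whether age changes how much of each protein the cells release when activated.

1. **Choose anti-FcεRIα, clone MAR-1, as the stimulus.** This decision matters most. Our transcript data make anti-CD200R3, clone Ba13, look equally suitable, but at 1 µg/mL it can leave all three cytokines at baseline in lung digests. Used alone, it could make both ages look unresponsive. Why it fails is unknown.

2. **Pilot both antibodies on one digest.** Support for this choice is narrow and findings vary between labs, so confirm it here. Higher Ba13 doses, immobilization and priming are untested remedies that would each need a MAR-1 comparison.

3. **Release the cells.** Incubate perfused, minced lung in supplemented DMEM containing collagenase IV (1.6 mg/mL) and DNase I (100 µg/mL) at 37°C for 45 minutes. At minute 30, draw it through an 18-gauge needle to break up fragments. Finish with a 70 µm filter and red cell lysis.

4. **Stain an aliquot.** Count basophils, since different numbers could mimic different activity. Check for c-Kit-positive mast cells, which could also respond.

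5. **Plate without enrichment.** Use one million cells in 200 µL of serum-containing DMEM per well of a 96-well plate. Basophils are scarce, but even naive preparations respond without IL-3 or IgE pretreatment.

6. **Add MAR-1 to 1 µg/mL.** Give each age its own unstimulated and isotype wells, because basal secretion may differ.

7. **Harvest for ELISA after 3 hours.** Spontaneous release is lower then, and the LIF increase is gone by 24 hours. Set up additional 24-hour wells only to follow persistence.

8. **Read IL-4 first.** A rise over isotype confirms activation. Then compare each cytokine's rise between ages, taking basophil counts into account. If another stimulus stays flat while MAR-1 works, question that reagent first.

9. **Report release from lung suspensions.** Naming basophils as the source takes depletion or purification, because MAR-1 also binds some Fcγ receptors and neutrophils carry OSM transcripts.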